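In APEX2 proximity labelling of cultured human cells, adding biotin-phenol and H2O2 to conditioned medium on the dish labels the cells but leaves the extracellular vesicles (EVs) without detectable biotinylation. This happens even though the EV preparation contains the APEX2 fusion, so a well-labelled cell lysate is no evidence that the vesicles were labelled. Pelleting the EVs first and labelling them separately gives a visible signal on streptavidin blots.

1. Culture the transfected cells for 48 h in medium with exosome-depleted serum, and collect the medium before adding any labelling reagents.
2. Clear it at 300 × g for 10 min, then at 2,000 × g for 20 min.
3. Concentrate it tenfold in a centrifugal concentrator at 2,500 × g and 12 °C, then pellet the EVs with a polymer precipitation reagent, following the manufacturer's instructions.
4. Label with biotin-phenol and H2O2, then quench, taking care not to disturb the pellet. Start with standard live-cell doses and times. Include a no-peroxide pellet, and label the cells separately.
5. Lyse in RIPA buffer and blot with streptavidin-HRP. Also probe for the fusion, the EV markers Alix and CD81, and calnexin to detect cellular contamination.
6. For mass spectrometry, capture the proteins on streptavidin beads and compare eluate with flow-through. Run an unlabelled pellet through the same pulldown, because streptavidin also binds naturally biotinylated proteins.

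Polymer precipitation also collects non-vesicular material, so capture alone does not prove that a protein was labelled inside a vesicle.

One possible explanation for the failure on the dish is that EVs are small and highly diluted. Another is that serum, medium or cells consume the reagents or quench the radicals. Pelleting both concentrates the vesicles and removes the cells and most of the medium, so it helps whichever is right.

If your system differs or labelling fails, compare equal loads of the labelled and no-peroxide pellets on the streptavidin blot. If the labelled pellet shows no extra signal, check that it contains the fusion and that the same reagents label the cells.

This behaviour is established for APEX2-GABARAP overexpressed in HEK293 cells, with mixed EVs precipitated by ExoQuick-TC. Other fusions, cell lines, serum-free media and ultracentrifuged pellets are untested, so treat on-dish EV labelling there as unverified. By default, collect the medium first, concentrate and pellet the vesicles, and label the intact pellet separately from the cells.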